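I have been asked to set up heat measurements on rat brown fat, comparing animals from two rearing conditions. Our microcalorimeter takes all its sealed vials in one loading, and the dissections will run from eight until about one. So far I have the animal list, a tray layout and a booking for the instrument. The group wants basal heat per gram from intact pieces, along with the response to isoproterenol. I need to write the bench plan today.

My first pieces will wait five hours, and how they wait could matter more than the rearing conditions. I would instinctively reach for ice. However, chilled mouse brown fat can lose about half its basal heat, even in BIOPS and after rewarming. Mouse brown and inguinal fat kept in warm, nutrient-containing DMEM show no detectable loss over six hours. That evidence is limited and does not cover rats, so I will start with warm holding and validate it.

1. I will bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C before dissecting.
2. I will cut pieces of about 4–22 mg, borrowing the mouse range, and submerge them at once. They will stay at 37 °C for six hours at most, and I will alternate the rearing groups.
3. I will weigh each piece and add assay DMEM to a combined 200 µL. At 1 mg/µL, a 16 mg piece needs 184 µL. Matching the fills keeps oxygen availability comparable.
4. I will add isoproterenol to the designated vials just before sealing and allow about 45 minutes for equilibration.
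5. I will subtract medium-only blanks and calculate heat per gram over one shared window, ending before any cumulative curve flattens.

Before the main experiment, I need a pilot in which early-harvested pieces run beside comparable pieces cut just before loading. I will divide held basal heat per gram by the fresh value and calculate a confidence interval. A ratio near one reassures me only if the interval excludes losses large enough to matter. Otherwise I need more animals or a shorter wait.

I cannot substitute a good isoproterenol response for that pilot. Stimulated output can survive while the baseline falls, which actually makes the fold response look better. Nor will I compromise on room temperature, since it is untested.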